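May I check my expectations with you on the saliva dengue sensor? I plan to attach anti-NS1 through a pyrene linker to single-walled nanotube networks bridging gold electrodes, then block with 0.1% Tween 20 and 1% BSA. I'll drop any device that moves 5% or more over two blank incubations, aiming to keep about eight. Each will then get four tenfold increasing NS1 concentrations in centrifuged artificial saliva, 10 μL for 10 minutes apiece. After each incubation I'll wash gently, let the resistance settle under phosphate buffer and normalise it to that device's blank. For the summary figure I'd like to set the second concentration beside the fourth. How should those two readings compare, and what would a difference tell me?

The fourth concentration is a hundred times the second, so it should occupy more antibody sites and perturb conduction through the nanotubes further. Because concentration always rises with incubation number, drift from washing or saliva exposure could imitate that trend. However, the compared readings are two cycles apart, and every retained device has already moved less than 5% over two blank cycles. Handling should therefore contribute a few percent at most. To explain a substantially larger gap, drift would have to accelerate across about eight blocked devices selected for stability, which is unlikely. Reading in the same buffer also removes differences in bulk solution conductivity.

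Saturation could narrow the gap, since binding sites are finite and captured NS1 largely survives gentle washing. It would erase the difference only if the second dose already filled most sites. Carryover itself is modest, as all earlier doses add only about 11% to the exposure at each step.

The fourth reading should therefore lie further from the blank than the second, in the same direction, though by much less than a hundredfold. The two are best plotted as paired values for each device, with the blank drift shown alongside. A consistent difference clearly exceeding that drift supports a concentration-dependent response to NS1 in artificial saliva and shows that the sensor was not yet saturated at the second concentration.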